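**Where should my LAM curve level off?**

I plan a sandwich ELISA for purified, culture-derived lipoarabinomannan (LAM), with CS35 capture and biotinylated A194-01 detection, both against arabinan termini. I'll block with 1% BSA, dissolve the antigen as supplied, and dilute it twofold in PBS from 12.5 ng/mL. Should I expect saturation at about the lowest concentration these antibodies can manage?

**Best answer**

Your whole signal depends on one kind of site being free. Antibodies count only the sites they can reach, so anything attached there makes a plentiful target seem sparse. Fly researchers meet this with the surface protein Basigin, which stains in live larval epidermis but goes undetected if the tissue is fixed first, possibly because fixation hides the site.

You have no fixative, but LAM comes with attachments of its own. Roughly a third or more of its arabinan termini appear to carry a succinate ester within the epitope. Expect your curve to need more antigen than it has to, and your antibodies to look weaker than they are.

Mild alkaline deacylation makes this sandwich saturate at about 8- to 10-fold lower concentration, probably by clearing those esters. It also removes the anchor's fatty acids, which hurts when LAM must stick to plastic but has no net cost with antibody capture.

Mix half your stock with an equal volume of 0.5 N NaOH, try two hours at 37 °C, neutralise and desalt. Give the other half premixed acid and base instead. Match them by recovered carbohydrate, and carry the treated series three or four dilutions lower.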